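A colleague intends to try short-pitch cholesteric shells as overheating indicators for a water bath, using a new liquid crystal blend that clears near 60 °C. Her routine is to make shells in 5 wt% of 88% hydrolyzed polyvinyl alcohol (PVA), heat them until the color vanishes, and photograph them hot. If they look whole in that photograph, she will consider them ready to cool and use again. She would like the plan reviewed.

Count the intact shells after cooling, because the hot photograph comes before the dangerous step. Shells based on 6OCB-1-ene/RM257/S5011 in her PVA solution survive heating, then burst within seconds of turning cholesteric again. PVA that is at least 98% hydrolyzed keeps the version containing 6 wt% HDDA intact, although the color returns with an irregular texture. Her blend is different, so she should treat its survival as unknown.

She should count a small sample, heat it until fully isotropic, cool it at the rate the bath will cool, and count again. If the shells survive, she can keep her grade. If they burst, she should repeat with 98+% PVA of matched molar mass, dissolved hot at 5 wt% for both aqueous phases. Failure with both grades would mean varying the concentration and ramp. Survival over repeated cycles is unsettled, so any reuse claim needs a count after each cycle.

I recommend that she run this small trial first, with 98+% PVA as the replacement if the count drops on cooling.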